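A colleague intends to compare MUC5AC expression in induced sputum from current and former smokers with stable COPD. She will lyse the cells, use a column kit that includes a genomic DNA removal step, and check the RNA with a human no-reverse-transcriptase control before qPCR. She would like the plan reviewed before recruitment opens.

This plan leaves bacterial DNA that inflates RNA readings and escapes her human control. Why would it get past the column? My best guess is that some bacteria stay intact in the lysis buffer. Small ceramic beads with RNeasy Plus Mini make it undetectable by endpoint PCR and give better template than repeated DNase, whereas beads with TRIzol, Direct-zol or TriPep leave some behind. She should vortex the cells in RNeasy Plus lysis buffer with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes, spin, and load the supernatant onto that kit's eliminator column.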